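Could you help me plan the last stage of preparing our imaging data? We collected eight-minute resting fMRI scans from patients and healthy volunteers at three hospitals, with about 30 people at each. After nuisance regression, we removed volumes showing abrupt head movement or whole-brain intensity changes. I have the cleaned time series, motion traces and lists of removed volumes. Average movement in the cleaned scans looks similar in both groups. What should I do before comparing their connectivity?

Your priority is to test connectivity against data loss as well as movement. Once the worst volumes are gone, restless and still participants can have similar average displacement, yet the restless ones may have much less data and noisier or biased estimates. Even a formal test against that average could pass while the problem remains.

**Build the measures.** Record each person's mean displacement over retained volumes, number of volumes scrubbed and proportion retained, counting removals for intensity changes too. If everyone has the same number of acquired volumes, the last two give equivalent tests.

**Run the checks separately by hospital.** Choose 1,000 random grey matter voxels, the same for everyone, and calculate their pairwise connectivity. Correlate each connection with each measure across people. Working within hospitals keeps site differences from confounding the result.

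**Compare with chance.** Reassign each measure randomly among participants many times and recalculate the correlations. Put observed and shuffled values into identical bins, scale each histogram to sum to one, and add the smaller value from each bin. Look for a total above 0.95 for every measure.

**Respond to any failure.** Revisit denoising first, and look for people whose connectivity distribution lacks the expected near-zero peak and slightly positive mean. Remove corrupted scans and irreparable normalisation failures. Also remove anyone more than three interquartile ranges below the lower quartile for retention or above the upper quartile for motion.

**Repeat all three checks.** If a shortfall persists, consider excluding people singly, lowest retention first, until all pass. Needing many exclusions means you should change the denoising.

**Freeze the choices.** Do so before comparing groups, and report overlaps before and after exclusions.

Support for this procedure is limited and the cutoff is conventional. Exclusions tuned to the check also flatter it, so treat a pass as modest evidence against widespread linear dependence.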